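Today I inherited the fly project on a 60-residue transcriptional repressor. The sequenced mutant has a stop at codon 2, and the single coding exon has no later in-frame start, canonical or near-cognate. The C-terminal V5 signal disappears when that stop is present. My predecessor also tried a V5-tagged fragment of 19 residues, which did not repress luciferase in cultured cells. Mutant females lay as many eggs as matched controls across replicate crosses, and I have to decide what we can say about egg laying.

Could this allele leave something active behind? That worry arises when a stop comes late enough to release a peptide, perhaps twenty residues long, which might work on its own yet fail with a tag. Our stop follows the initiating methionine directly, and there is nowhere downstream to restart. These flies are already the peptide-free comparator I would otherwise have to build. I can treat them as null without leaning on the V5 fragment, analyze the counts normally, and write that egg laying does not require the repressor under our rearing conditions.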